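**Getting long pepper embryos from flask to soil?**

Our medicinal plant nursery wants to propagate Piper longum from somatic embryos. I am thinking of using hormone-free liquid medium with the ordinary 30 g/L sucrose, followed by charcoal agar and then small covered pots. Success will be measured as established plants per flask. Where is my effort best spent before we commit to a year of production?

**Best answer:** Split one embryo batch between 30 g/L glucose and 30 g/L sucrose for the liquid conversion stage, using at least three flasks of each.

In black pepper, this choice makes a large difference to the number of plants you keep. Sucrose at that strength leaves the taproots weak, and hardening kills about half the plantlets even after charcoal rooting medium. Glucose gives stout, branched taproots, and almost every plantlet survives going straight into soil. The charcoal step is therefore a poor thing to rely on. Long pepper is a different species, so the benefit there is an open question, and a year of production justifies one small comparison.

Leave glucose out of the multiplication stage. Black pepper embryos scarcely increase in it at 3% and are maintained on 1% sucrose.

After 30 days of conversion, record root form and glassiness. Pot both sets without the charcoal step, harden them side by side, and count living plants per flask. Run production on glucose if that count is higher, and stay with sucrose if it matches or beats glucose.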